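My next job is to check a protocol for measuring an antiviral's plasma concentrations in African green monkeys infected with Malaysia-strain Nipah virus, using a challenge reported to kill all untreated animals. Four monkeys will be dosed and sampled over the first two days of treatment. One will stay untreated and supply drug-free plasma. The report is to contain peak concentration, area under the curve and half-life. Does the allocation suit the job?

The single untreated monkey makes me pause. Some animals of this species live through this strain without treatment, despite reports of uniform lethality. If we meant to credit the drug with keeping monkeys alive, one dead control would tell us very little, and I would ask for a concurrent group large enough to allow for survivors.

But every quantity in this report comes from drug concentrations in the dosed animals. The untreated monkey provides a blank, so that we can see whether infected plasma interferes with the assay. Whether it eventually lives or dies enters none of the calculations, and extra untreated animals would make the half-life no more precise.

The ordinary analysis will do. I'll check the blank and calibration standards, read each animal's peak from its profile, and calculate the area by the trapezoidal rule. Half-life will be ln 2 divided by the terminal elimination rate constant. I'll report individual values with their spread.

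I'm approving the allocation of four dosed animals and one untreated.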